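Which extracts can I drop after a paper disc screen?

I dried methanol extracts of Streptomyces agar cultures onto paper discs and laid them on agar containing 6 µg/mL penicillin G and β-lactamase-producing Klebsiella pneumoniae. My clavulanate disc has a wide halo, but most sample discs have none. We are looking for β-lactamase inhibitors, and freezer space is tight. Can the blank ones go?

Screening at 6 µg/mL is customary, but it can miss weak inhibitors, probably because partly blocked enzyme still destroys that little penicillin. Your clavulanate halo only shows that strong inhibition is detectable.

Before discarding anything, run each extract on matched plates with 0, 6 and 60 µg/mL penicillin G. Keep those that clear only at 60 as weaker candidates. Clearing without penicillin indicates an antibiotic. Support for 60 is limited, so check that your lawn stays confluent and solvent discs stay blank, lowering the dose if growth thins.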